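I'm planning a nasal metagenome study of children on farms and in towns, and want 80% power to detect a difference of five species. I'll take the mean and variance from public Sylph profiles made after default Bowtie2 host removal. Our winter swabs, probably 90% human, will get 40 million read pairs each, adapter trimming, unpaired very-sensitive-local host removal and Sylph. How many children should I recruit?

Your calculation borrows its scale from data cleaned by a different rule. When an outcome is the number of things detected, the cleaning rule helps to define it, because entries with little support come and go with small changes in what is discarded. Neither a variance nor an absolute difference can be assumed to carry over.

Your host filter accepts shorter matches than the public one. It probably strips reads from scarce bacteria, removes human reads that generate false species, or both. Your counts should therefore run lower, and you could recruit for a difference that your pipeline can hardly produce, then conclude that farm life has no effect.

With nasal reads and Sylph, allow for unpaired very-sensitive-local filtering to take away about two-thirds of the species, even though abundance profiles look much the same. If the public mean were 27, yours might be nine, and five species would be over half the total.

Before fixing recruitment, download the public reads and process them against T2T-CHM13 both ways, default end-to-end and very-sensitive-local with mates unpaired. Their earlier cleaning won't prevent the drop. Keep only pairs in which both mates survive, profile identically, and calculate each sample's loss as 1 − (sensitive count / default count). Do the same with pilot swabs if you can. Then choose a plausible difference and estimate the variance under each filter, and recruit the larger of the two resulting sample sizes.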